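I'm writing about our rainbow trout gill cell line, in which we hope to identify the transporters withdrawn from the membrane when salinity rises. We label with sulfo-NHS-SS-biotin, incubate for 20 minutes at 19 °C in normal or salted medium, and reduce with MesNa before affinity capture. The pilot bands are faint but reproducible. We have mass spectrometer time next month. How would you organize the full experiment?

Find out first whether those faint bands need the incubation at all. Uncleaved surface biotin would also give reproducible bands.

1. For each medium, include labeled cells held at 0–4 °C until stripped, plus unstripped cells as the total. Read fixed, permeabilized samples by flow cytometry with fluorescent streptavidin.
2. Call the cold, stripped fraction r, and subtract it from the incubated fraction to estimate f. Calculate contamination as r(1 − f)/[f + r(1 − f)]. Neither number transfers between systems. Even for HeLa, r ranges from below 0.1% to approximately 2%.
3. If contamination could obscure the salt effect, strip, quench, and give intact cells 25–50 µg/mL free streptavidin in PBS with 1% BSA for 30 minutes in the cold. Rinse five times, since carryover would hide internalized biotin after lysis.
4. Titrate until cold controls match unlabeled cells without dimming the intracellular pool. The evidence for this block is narrow, and outcomes vary by lab.
5. Take identically treated cold controls through mass spectrometry and deduct each peptide's background before forming ratios. Measure the surface pools too, because a more abundant transporter can appear to enter faster.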